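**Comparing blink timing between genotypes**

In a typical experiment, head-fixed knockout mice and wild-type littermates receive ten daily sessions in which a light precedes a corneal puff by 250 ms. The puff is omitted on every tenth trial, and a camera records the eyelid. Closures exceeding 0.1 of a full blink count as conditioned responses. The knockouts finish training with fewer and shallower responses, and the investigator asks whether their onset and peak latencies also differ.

Fit each latency with trial amplitude in the primary model:

`latency ~ genotype + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`

The term is needed because the 0.1 criterion accepts small movements occurring at arbitrary times. These make up more of a weak learner's record and drag both latencies toward the middle of the search window, which resembles a timing deficit. Do not center amplitude within mice or genotypes, as this leaves the comparison unadjusted. Inspect an amplitude-versus-latency plot for scattered small events and for overlap between genotypes, without which adjustment is unreliable. Report the unadjusted difference alongside.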